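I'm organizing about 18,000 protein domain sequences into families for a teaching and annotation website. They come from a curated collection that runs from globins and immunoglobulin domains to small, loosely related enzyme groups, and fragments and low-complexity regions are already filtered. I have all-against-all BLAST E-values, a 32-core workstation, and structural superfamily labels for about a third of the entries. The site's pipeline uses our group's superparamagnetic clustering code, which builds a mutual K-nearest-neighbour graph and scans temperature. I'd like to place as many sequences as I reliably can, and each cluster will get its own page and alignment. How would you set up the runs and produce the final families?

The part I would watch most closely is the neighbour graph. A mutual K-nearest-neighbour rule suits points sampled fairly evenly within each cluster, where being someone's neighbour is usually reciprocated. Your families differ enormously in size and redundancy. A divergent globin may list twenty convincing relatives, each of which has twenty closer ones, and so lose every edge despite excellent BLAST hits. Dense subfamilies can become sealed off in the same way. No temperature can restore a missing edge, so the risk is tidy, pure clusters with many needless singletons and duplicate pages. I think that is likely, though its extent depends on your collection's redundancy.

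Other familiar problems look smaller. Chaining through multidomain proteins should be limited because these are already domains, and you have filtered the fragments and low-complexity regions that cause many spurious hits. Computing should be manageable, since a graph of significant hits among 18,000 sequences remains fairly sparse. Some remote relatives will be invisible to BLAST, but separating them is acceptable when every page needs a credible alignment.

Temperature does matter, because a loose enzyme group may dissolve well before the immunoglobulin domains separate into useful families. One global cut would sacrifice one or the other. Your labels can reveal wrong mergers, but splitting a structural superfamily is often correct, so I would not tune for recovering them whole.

Opening up K would restore the missing edges, but what would it do to sequences that never needed help? They would gain edges too, including links towards neighbouring families. A complete rerun could therefore spoil sound clusters, and an overall error rate would not reveal whether newcomers or established members were responsible. The size of that risk is uncertain, but you can avoid much of it by settling the easy cases first.

I would run your code on significant hits at a small K, select tight clusters across temperatures, and lock their memberships. Represent each by one central member, which also frees the neighbour slots that redundant relatives were filling. Then cluster the representatives and leftovers at progressively larger K, perhaps 6, 20, 64 and unlimited, locking new assignments after each round.

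Check the starting clusters and each batch of additions separately against your labels, stopping when accuracy falls below what the site needs. Review closely related clusters for duplicate pages, then build the alignments and mark the remainder unassigned.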